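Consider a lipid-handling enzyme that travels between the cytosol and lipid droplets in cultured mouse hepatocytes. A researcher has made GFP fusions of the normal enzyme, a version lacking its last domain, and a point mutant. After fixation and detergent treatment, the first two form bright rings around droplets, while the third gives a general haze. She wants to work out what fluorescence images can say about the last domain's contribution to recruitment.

The right measurement follows from tracking both pools of enzyme.

1. A living cell contains bound enzyme B and free enzyme F. Fluorescence is proportional to amount, so targeting is T = B / (B + F).

2. Sample preparation retains a fraction p of the bound pool and q of the free pool. Apparent targeting becomes A = pB / (pB + qF).

3. If free enzyme escapes, q approaches zero and A approaches one, however small B is. A mutant with severalfold weaker recruitment can still give clean rings.

4. If preparation instead strips the droplets, p approaches zero and a well-targeted enzyme looks dispersed.

5. Both retention factors are unknown and may vary by construct. The hazy point mutant therefore cannot validate the assay, and might be recruited just as well as the deletion.

6. In unprocessed cells, p = q = 1, so A = T. This is why targeting must be measured live before the domain is declared necessary or unnecessary.

7. To estimate T, express the fusions at similar, near-endogenous levels and add a spectrally separate live droplet dye. Take confocal images at 37°C that register faint cytosol without saturating the rings.

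8. Make masks from the dye alone, widening them by a constant margin to include the droplet surface. Subtract background and compute 100 × total GFP within the masks / total cellular GFP.

9. Some cytosol falls inside those masks, so measure free GFP as a baseline. Score around 20–30 cells per construct over separate transfections and compare with the normal enzyme, whose own share may be modest. A low value shows inefficient recruitment without proving zero binding.

The algebra shows what can happen, but evidence on how often it does is mixed. She should test this by imaging each fusion before and after processing. Until then, the deletion is detectable on droplets after fixation, and the domain's role remains open.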